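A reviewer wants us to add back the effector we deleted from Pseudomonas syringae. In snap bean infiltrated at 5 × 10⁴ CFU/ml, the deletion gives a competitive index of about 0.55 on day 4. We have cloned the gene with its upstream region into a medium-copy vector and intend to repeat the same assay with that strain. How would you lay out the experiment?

Carry the experiment through to day 14, and declare that your primary endpoint before inoculating. Even with the native promoter, rescue can be undetectable on day 4 and absent or partial on day 7, yet look complete late in the plateau. Repeating your original schedule could make a working construct look useless.

Sow enough beans for all three harvests. Compete the deletion and the add-back separately against wild type at 1:1, with at least three replicates per harvest in each of three experiments. Divide each leaf's test/wild-type ratio by the inoculum ratio, and analyze the logs.

For each day, compare the add-back's index with the deletion's and with 1. If it significantly exceeds the deletion's but remains below 1, rescue is partial. If it exceeds the deletion's and is indistinguishable from 1, that is consistent with full rescue. Show confidence intervals, and confirm that the deletion is still attenuated.

Include an empty-vector control and check plasmid retention. The timing is known for very few effectors, so check these harvests against your own wild-type growth curve.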